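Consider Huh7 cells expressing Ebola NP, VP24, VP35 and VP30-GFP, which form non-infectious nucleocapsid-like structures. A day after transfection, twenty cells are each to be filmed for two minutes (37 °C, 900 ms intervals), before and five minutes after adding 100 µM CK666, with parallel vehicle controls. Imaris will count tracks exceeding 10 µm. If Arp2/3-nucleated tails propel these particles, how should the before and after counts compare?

A propulsive actin tail needs continuous nucleation of new branches. CK666 holds Arp2/3 in its inactive state, enters cells quickly and is effective at 100 µM. Since existing tails turn over within seconds to a minute or so, five minutes should be enough to stall particles that depend on them.

If the experiment nevertheless misled while the vehicle controls looked normal, the unseen step would have to be specific to the drug. One candidate is a general disruption of actin that stops transport indirectly. CK666 does affect branched networks throughout the cell, including lamellipodia and endosomal patches. However, it does not depolymerise filaments directly, and stress fibres and formin-built actin largely persist over this interval. Explaining a major loss of transport this way would require widespread collapse or retraction within about seven minutes, which is unlikely in adherent Huh7 cells and should be apparent in the films. The count alone would not prove that Arp2/3 acts at the particle surface, but this does not alter the prediction.

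Another candidate is the counting threshold. Covering 10 µm in two minutes requires only about 0.08 µm per second, and over roughly 130 frames a jiggling particle can accumulate that much path length without going anywhere. This would leave false long tracks after treatment, even with a normal vehicle result. To hide the effect, those tracks would have to dominate the count, and they are readily distinguished from directed runs by displacement and straightness. They are more likely to set a residual floor. Bleaching and disturbance from adding liquid are already covered by the vehicle films.

The number of tracks exceeding 10 µm should therefore fall sharply after CK666, while vehicle counts stay about the same. The particles should remain visible, mostly stationary or moving locally, with few long directed runs remaining.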